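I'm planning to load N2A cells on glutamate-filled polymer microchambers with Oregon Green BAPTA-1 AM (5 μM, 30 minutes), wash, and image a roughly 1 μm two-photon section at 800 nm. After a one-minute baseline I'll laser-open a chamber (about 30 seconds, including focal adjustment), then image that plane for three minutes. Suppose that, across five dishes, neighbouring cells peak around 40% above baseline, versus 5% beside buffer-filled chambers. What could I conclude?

Oregon Green BAPTA-1 brightens when it binds calcium, but it is a single-wavelength dye, so I first wonder about that focal adjustment. In a 1 μm section, returning to a slightly different plane can change brightness without any change in calcium. The opening pulse could also heat or mechanically disturb nearby cells. However, the buffer-filled chambers go through the same opening and refocusing, and they give only 5%. To explain 40%, those effects would have to be consistently much larger beside glutamate chambers across five dishes, and nothing in the procedure suggests that.

The 30-second gap could hide the earliest part of a response. That would make you underestimate the peak and miss the onset, but it would not create the difference. I would also keep the 40% as a fluorescence change, since the dye does not report concentration linearly.

You could reasonably conclude that opening the chambers releases their glutamate payload and raises intracellular calcium in neighbouring N2A cells, well beyond any effect of laser opening alone.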